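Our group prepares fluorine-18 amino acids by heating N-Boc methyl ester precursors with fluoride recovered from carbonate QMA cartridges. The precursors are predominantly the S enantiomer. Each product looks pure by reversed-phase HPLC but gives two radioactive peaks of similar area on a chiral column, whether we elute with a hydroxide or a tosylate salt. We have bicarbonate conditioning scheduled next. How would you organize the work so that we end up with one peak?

Paired peaks like these arise when base removes the alpha proton during heating and it returns on either face. Even neutral tosylate pushes basic anions off the resin, so it offers little protection. Cancel the bicarbonate conditioning, which leaves that eluate more basic than a plain water rinse does.

Put your effort into new precursors. Expect N-Boc methyl esters to end up almost racemic, N-Boc tert-butyl esters to lose a modest share of their enantiomeric excess, and N-trityl tert-butyl esters to lose almost none, even with hydroxide. Make the last kind. If a tracer must remain a methyl ester, validate either trityl protection or esterification after labeling.

For tosylate elution, prepare a 46 mg cartridge with just 2 mL of water. Begin labeling at 85 °C for 5 minutes in anhydrous acetonitrile. Assign your peaks with a resolved racemic standard, then calculate ee = 100 × (S − R)/(S + R) before and after labeling. That check matters because the ranking rests on limited evidence, and the conditioning advice rests on aqueous pH alone.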